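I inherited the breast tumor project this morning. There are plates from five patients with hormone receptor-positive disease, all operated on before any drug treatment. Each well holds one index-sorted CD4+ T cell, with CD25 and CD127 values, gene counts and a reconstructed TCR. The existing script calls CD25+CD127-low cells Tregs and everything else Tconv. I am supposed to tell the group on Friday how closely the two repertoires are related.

In breast tumors, a CD25+ cell can keep CD127 and still have the transcriptome of an activated Treg. Such cells can also hold many of the clones found in Tregs. The script files them under Tconv, so it could give me overlap between lineages in a patient who has none.

My first job is therefore to relabel from the index files: CD25-negative whatever the CD127, CD25+CD127-low, and CD25+CD127+. I am tempted to exclude that last group, but then I would lose a possible intermediate.

I will pencil it in as Treg-like and test that against its two neighbors in each tumor. I expect FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, along with CCR8, LAYN, MAGEH1 and IL1R2, and activation shown by TNFRSF4, TNFRSF9 and TNFRSF18. IL7R should persist at less than the Tconv level. Failure to separate from Tregs would not surprise me. What would change my mind is high CD40LG, TCF7 and ANXA1 with no Treg program. I need this check because the expression evidence is sparse and mostly from treated patients, unlike ours.

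I should not trust the CD127-low gate blindly either. Any cells there with little FOXP3 and plenty of CXCL13, PDCD1 and IFNG get marked uncertain.

Then each patient gets a table. It will hold three Morisita–Horn values, each calculated as 2Σab/(Σa² + Σb²) from clone frequencies a and b in a pair of groups. I will add the clones spanning all three groups, and the summed Treg frequencies of clones shared with double-positive cells and, separately, with Tconv. The old pooled calculation stays only as a sensitivity check.

I must also find the purity records, since 1–3% contamination could explain a huge clone's stray appearances elsewhere.

On Friday I can describe relatedness. I cannot claim that these cells suppress, or say which way they might be converting.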